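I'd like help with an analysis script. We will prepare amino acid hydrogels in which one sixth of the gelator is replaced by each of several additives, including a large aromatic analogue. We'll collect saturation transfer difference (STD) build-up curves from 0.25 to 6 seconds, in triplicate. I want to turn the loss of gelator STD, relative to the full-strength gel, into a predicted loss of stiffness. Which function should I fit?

Any such function assumes that less signal always means less structure. That is doubtful whenever the observed molecule is also the material of its host. There is no fixed total of sites to divide up, and the signal reflects how much is free and how quickly it exchanges.

In your gels, STD can decrease because the dissolved pool grows. It can also decrease when an additive joins the fibres, probably through slower gelator release. Your large analogue could do this while showing STD itself, and the script would label a stiffened gel as weakened.

No single curve will work, because stiffer, softer and unchanged gels can all give lower gelator STD. Fit STD(t) = STDmax[1 − exp(−kt)] and tabulate the initial slope, STDmax × k, but require two more inputs. One is dissolved gelator, from fully relaxed proton NMR against a coaxial standard. Compare it with a control at five sixths strength, since your substitution also dilutes the gelator. The other is whether the wet gel shows broad additive peaks in carbon-13 cross-polarisation magic angle spinning spectra.

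Have the script flag possible stiffening when those peaks accompany additive STD and more solid gelator, and likely softening when both additive signals are absent and dissolved gelator rises. Test these calls by rheology, treating differences near 10% as possible noise.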